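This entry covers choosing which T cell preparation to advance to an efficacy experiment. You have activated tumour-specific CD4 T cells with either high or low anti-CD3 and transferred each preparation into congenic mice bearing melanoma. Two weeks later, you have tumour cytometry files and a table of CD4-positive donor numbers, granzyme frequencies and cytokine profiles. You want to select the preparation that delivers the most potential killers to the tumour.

Such tables come from templates that keep only CD4-positive events. Yet donors in tumours can include many CD4-negative cells, which are more cytotoxic and less polyfunctional. Stronger activation may favour them, so the template could reverse your ranking.

Return to the files and identify donors among live singlets by congenic marker alone, using no-transfer tumours as background. Subdivide by CD4 afterwards in unstimulated samples. Rank preparations by total donor count multiplied by the granzyme-positive fraction of all donors. Before committing, sort both subsets and confirm killing of cognate-peptide-loaded, MHC-II-positive targets.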